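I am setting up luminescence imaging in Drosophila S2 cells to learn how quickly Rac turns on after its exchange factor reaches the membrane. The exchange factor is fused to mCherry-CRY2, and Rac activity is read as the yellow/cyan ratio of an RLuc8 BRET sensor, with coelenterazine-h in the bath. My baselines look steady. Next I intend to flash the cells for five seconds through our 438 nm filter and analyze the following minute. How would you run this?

Your 438 nm flash sits where light temporarily suppresses RLuc8 luminescence with coelenterazine-h. The resulting loss of cyan lifts the ratio and could pass for Rac activation for up to about two minutes, covering your whole analysis window. Switch to a narrow 490 nm filter and flash once for 100 ms, starting near 55 µW/cm². CRY2 responds even this far off its peak. These settings come from HeLa cells, so confirm that mCherry reaches the membrane in yours, and that identically flashed cells with sensor and substrate alone hold a steady ratio.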